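Reporter assays on cultured epithelia are meant to count the cells of a sheet that receive a delivered gene. Flattened images, however, also include positive cells perched above it, inflating the count. In general, a measurement that merges layers can attribute a covering's signal to whatever lies below.

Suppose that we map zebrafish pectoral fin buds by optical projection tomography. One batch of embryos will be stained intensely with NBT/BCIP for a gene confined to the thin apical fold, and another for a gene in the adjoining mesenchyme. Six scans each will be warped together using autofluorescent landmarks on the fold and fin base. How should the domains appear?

The fold, like the perched cells, is a labelled covering whose signal could be assigned to the tissue beneath. Its stain may also hide the landmarks. In limb buds, this combination sends epithelial signal inward instead of opening a gap, probably through limited resolution and poor registration. For fins that remains a suspicion, but anticipate a false band of coexpression.

Check for holes in the fold's autofluorescence, and compare the map with double-labelled sections, which should show separate domains. If the map alone shows overlap, detect the fold gene with a peroxidase-linked antibody and fluorescent tyramide, without glutaraldehyde. The band should narrow, but warping can't reliably distinguish touching layers, so let the sections decide tissue identity.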